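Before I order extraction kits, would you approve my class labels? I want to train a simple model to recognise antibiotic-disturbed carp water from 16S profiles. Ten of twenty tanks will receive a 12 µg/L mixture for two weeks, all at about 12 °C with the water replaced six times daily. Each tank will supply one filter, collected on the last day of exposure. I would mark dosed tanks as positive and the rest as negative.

Your labels suit this design. Trouble arises when positives include water taken early in a low-dose exposure, before the shift is clear, or a week into washout, when it looks much like control water. All your filters come from the end of the two weeks, when treatment explains roughly 40% of community variation and exposure history matches the water's state. There are no early or washout samples to reclassify. Order the kits, label by treatment as you proposed, and evaluate the model on tanks left out of training.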